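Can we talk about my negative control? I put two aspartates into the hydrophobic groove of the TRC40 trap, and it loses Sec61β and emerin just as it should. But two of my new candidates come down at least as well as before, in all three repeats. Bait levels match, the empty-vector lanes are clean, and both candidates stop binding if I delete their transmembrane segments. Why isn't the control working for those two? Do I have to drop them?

Don't drop them yet. Two aspartates can change the groove's selectivity without abolishing binding. L190D/I193D loses ordinary clients but retains golgin-84, CASP and giantin, which share a central transmembrane histidine, so look for one in your candidates. The new negative patch may accommodate it, though that mechanism is unproven and may not extend beyond these golgins.

I'd first make the opposite-charge trap, D74E/L190K/I193K, and compare all three baits, normalising to bait recovery. Loss with lysines suggests charge-sensitive groove binding, while retention with both suggests another mode, possibly chaperoning. If there is a histidine, mutate it to leucine, which should weaken binding to the aspartate mutant but spare the trap if it is responsible.

They could also be held through a partner, since deleting the segment removes binding to other chaperones too. The mutant should still bind the BAG6 complex, which holds hydrophobic segments and recruits SGTA, and clients could accumulate there when handoff fails. Alternatively, they may be in membrane fragments or aggregates associated with the bait, which empty-vector lanes wouldn't reveal.

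So use detergent-free cytosol cleared at 100,000 g for 30 minutes, blotting for the candidates, Sec61β, BAG6, SGTA and an unrelated membrane protein. Check the inputs too, in case the mutant raises candidate levels. If binding disappears while the trap retains Sec61β, suspect membranes or aggregates. If it survives with both mutants, deplete BAG6 and see whether recovery falls. If it doesn't, try a more heavily substituted groove, checking that it still folds. Use knockout cells if you have them, since TRC40 is a dimer and your mutant can pair with the endogenous protein. Swapping transmembrane segments between a candidate and Sec61β will show whether the segment alone confers this behaviour.

Test pathway use separately. Add a C-terminal opsin tag and ask whether glycosylation falls when you express the trap or deplete TRC40 and WRB together, with Stx5 as a positive control. A drop supports pathway use, although no change could reflect backup by the EMC. In that case, test direct binding by crosslinking after in vitro translation. Until then, call them transmembrane-dependent interactors and report the mutant result.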